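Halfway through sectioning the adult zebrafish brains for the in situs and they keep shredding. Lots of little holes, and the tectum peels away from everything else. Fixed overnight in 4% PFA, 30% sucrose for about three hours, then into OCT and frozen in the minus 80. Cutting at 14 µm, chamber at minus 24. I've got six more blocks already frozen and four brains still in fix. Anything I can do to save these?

The holes are most likely ice crystal damage, from too little time in sucrose followed by slow freezing. The four unfrozen brains should be fine, but existing holes in the blocks are permanent.

Take those four out of fix after their overnight incubation and wash three times in RNase-free PBS. Move them to 15% sucrose until they sink, then 30% overnight at 4 °C. Give them an hour in equal parts 30% sucrose and OCT, then 30 minutes in OCT, which helps support the tectum where it overlies the ventricle. Embed in fresh OCT and freeze in isopentane chilled on dry ice, or on a metal block buried in dry ice.

For the six blocks, allow 30 minutes to equilibrate at minus 18 to minus 20, since cutting too cold adds shattering. Use a fresh blade and cut slowly at 18 to 20 µm. Collect on Superfrost Plus slides and dry for at least an hour so the tectum stays attached.

Check the first sections under the microscope. Parallel cracks or scores point to temperature or the blade, while a sponge of round holes means ice. If they still shred, thaw one block in 30% sucrose, leave it overnight in fresh solution at 4 °C and refreeze quickly. It may cut well enough for probe optimisation, leaving the good brains for your figures.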